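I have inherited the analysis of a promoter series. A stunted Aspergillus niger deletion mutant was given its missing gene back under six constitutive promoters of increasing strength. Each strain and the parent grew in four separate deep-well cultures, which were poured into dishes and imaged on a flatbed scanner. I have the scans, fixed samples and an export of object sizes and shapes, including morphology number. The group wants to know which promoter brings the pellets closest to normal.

Above all, I need to plot diameter, area, aspect ratio and solidity separately against promoter strength, with morphology number beside them and the parent on every panel. That score is approximately (solidity/aspect ratio)^1.5. A middling promoter might restore normal hyphae on only parts of the surface, making pellets rounder but more ragged. If both terms drop by a tenth, the score stays put, and I would dismiss a promoter that works. The score cannot see size recovery either.

The rest of the job follows from those plots.

1. I will view outlined scans to set area cutoffs for debris, loose mycelium and pellets. Mats can pass as pellets, so I will exclude them or rescan diluted samples. Pelleted percentage is then 100 × pellet area/total fungal area.
2. For every measurement, I will calculate the gap from the parent and the difference between neighbouring promoters. My intervals will use the separate cultures as replicates.
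3. Wherever the measurements conflict, I will put fixed pellets under the microscope. Falling solidity could mean healthy tufts, damage or badly traced scanner outlines, and I must see which before calling it deterioration.
4. I will order the promoters by their gaps in diameter, aspect ratio and pelleted percentage. Area adds little to diameter. Solidity counts only if the edges show that it follows recovery, since otherwise it could reverse the order or bias a combined distance.
5. I will grow young hyphae on agar and see whether their length and length per branch support that order.

My report will list ties, conflicts and lingering defects, such as full-sized pellets that remain elongated. The patchy growth explanation has narrow, mainly visual support, so my microscope check also tests whether it applies to these strains. If the components turn out not to oppose each other, I can keep morphology number as a shape summary.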